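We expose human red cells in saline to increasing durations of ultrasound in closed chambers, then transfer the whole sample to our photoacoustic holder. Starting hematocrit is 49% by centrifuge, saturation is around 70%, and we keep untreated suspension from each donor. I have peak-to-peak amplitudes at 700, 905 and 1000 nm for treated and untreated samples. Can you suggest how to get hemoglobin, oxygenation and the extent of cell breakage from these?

The standard calculation treats unmixed amplitude as total hemoglobin, which should stay constant in your chambers. However, at this hematocrit, breaking a quarter of the cells removes roughly a quarter of the near-infrared apparent hemoglobin. You would report a loss that never happened. Measure the true total chemically, and use the signal decline to estimate breakage.

With geometry unchanged, correct amplitudes for fluence and gain. Insert tabulated extinction coefficients into Pi = εHb(λi)·a + εHbO2(λi)·b, solve at 700 and 905 nm, and sum a and b to get T. Obtain T0 from that donor's untreated suspension. The broken fraction is then 1 − T/T0, and intact hematocrit is 49%·T/T0.

Raw lysis estimates can run ten points high toward 30%, so build a correction curve from untreated suspension mixed with its own clarified, complete lysate. Validation is sparse, so compare with spun hematocrits and repeat readings to find your detection limit.

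For oxygenation, solve again with 700 and 1000 nm and take b/(a + b). Breakage shifts this only a few points, but confirm its absolute level by spectrophotometry.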